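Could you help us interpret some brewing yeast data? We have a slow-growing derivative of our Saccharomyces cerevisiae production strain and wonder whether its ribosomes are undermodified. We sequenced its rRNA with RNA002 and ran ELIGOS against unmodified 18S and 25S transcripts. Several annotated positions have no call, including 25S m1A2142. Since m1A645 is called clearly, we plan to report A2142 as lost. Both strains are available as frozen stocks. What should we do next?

Hold that claim until you know whether A2142 itself is called in the production strain. Seeing A645 cannot answer this, because sites with identical chemistry can behave differently. In E. coli, this workflow normally detects 23S m6A2030 and misses m6A1618. Even that pattern has mixed support across labs, and it cannot be transferred to yeast, so you need your own calibration.

1. Grow and process the production strain exactly as you did the derivative, keeping the chemistry, basecaller and software the same. Record detectability separately for every annotated site. All later conclusions depend on this record.
2. Use an odds ratio of at least 2.5 and an adjusted P of at most 0.00001 initially. The odds ratio is (native errors / native correct calls) divided by (transcript errors / transcript correct calls). Tune the cutoffs on known parental sites and apply them to both strains.
3. Examine roughly five nucleotides on each side of every site. Modifications disturb their neighbours, so closely spaced sites may be inseparable, and an adjacent call does not establish a new one.
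4. If A2142 is uncalled in the parent too, or coverage is poor, label it undetermined. If the parent has the call and coverage is good, label it a candidate loss or reduction. Treat the other missing positions likewise.
5. Put the three error rates side by side for each candidate. A derivative that matches the transcript has probably lost the modification, while one that matches the parent probably just missed the cutoff. A value between them suggests partial modification, without giving an exact fraction.
6. Sequence the responsible gene and promoter, which is BMT2 for A2142. Confirm by oligonucleotide mass spectrometry, preferably including knockout and complemented strains.

Use mass spectrometry for any undetermined sites that matter to you as well, since the reads leave their status open.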